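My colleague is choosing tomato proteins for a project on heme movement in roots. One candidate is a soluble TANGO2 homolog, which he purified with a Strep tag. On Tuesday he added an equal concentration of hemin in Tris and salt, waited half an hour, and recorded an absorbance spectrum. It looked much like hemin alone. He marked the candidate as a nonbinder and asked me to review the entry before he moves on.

A spectrum like this can come from either a nonbinder or a complex that has not yet formed. With hemin, which is ferric, a TANGO2-family protein can need over four hours to develop a Soret peak. Reductant can bring that peak forward and enlarge it. The evidence is thin and mainly bacterial, so he should check the tomato protein directly.

I recommend repeating the mixture, at 10 µM each of protein and fresh hemin, with and without 5 mM fresh dithiothreitol (DTT). Both versions should stay dark at 20 °C, with scans from 300 to 600 nm at mixing, at 30 minutes, and hourly through six hours. Each needs hemin-only and protein-only controls of the same age, because DTT in air can change heme by itself.

After subtracting both buffer-corrected controls, he should look for growth near 412 nm. Any peak needs comparison with a known nonbinder and confirmation by another technique. Meanwhile, his entry should read, "No Soret peak appeared after 30 minutes without reductant. Slow or reductant-dependent binding remains untested."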